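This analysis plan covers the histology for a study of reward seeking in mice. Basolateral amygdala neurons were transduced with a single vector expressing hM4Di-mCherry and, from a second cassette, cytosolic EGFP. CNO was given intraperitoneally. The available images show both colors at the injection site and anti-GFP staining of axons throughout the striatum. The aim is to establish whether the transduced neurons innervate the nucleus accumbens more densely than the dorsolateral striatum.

Projection range can be underestimated when axons are traced by a tag attached to the receptor. Branches with little receptor may escape detection while remaining subject to inhibition at the cell body. Here the axons are traced with free EGFP, whose distribution does not depend on where the receptor is trafficked. Standard density analysis is therefore appropriate, and no further reporter group is planned.

An analyst blind to behavior will verify injection placement and confirm that the two colors mark the same cell bodies. Both target regions will be outlined at fixed atlas levels. One background-based threshold rule will be applied to all images, and axon density will be calculated as GFP-positive area divided by region area. Sections will be averaged to give one value per region per mouse. The paired difference will be reported with its confidence interval.

A consistently higher accumbens density will be described as preferential innervation relative to the dorsolateral striatum. Behavioral effects will be assigned to the transduced amygdala population as a whole, because the design does not isolate one output.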